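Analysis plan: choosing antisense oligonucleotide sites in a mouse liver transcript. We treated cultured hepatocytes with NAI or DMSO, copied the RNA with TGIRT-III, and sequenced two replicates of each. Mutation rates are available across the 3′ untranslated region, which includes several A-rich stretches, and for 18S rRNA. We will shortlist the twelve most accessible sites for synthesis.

We will not reject A-rich sites for low reactivity alone. Although adenine responds strongly in other SHAPE protocols, it can give the smallest mutation increase with NAI and TGIRT-III, making open sites look paired. Evidence for this is limited, so before normalizing we will calculate treated minus control rates and divide adenine's mean by that of the other bases. If adenine is also weak at accessible, unpaired rRNA positions, we will suspect the assay. Before ordering, we will rank sites again without adenines and reconsider any that rise.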